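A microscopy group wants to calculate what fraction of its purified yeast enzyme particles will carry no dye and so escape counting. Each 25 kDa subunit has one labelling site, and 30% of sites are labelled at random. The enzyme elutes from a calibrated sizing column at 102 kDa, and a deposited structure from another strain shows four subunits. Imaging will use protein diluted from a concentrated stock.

Measure the particle mass independently of shape, under imaging conditions, before calculating the dark fraction.

With n independently labelled subunits, that fraction is 0.7ⁿ, giving 24% for tetramers and 12% for hexamers. Everything therefore depends on n.

A column senses hydrodynamic radius, R = ksM^(1/3), where M is mass, s describes shape and hydration, and k is a constant. Calibration assumes the standards' value, s₀, so apparent mass = M(s/s₀)³. A 10% radius difference thus shifts mass by about 30%. Dissociation during the run lowers it further, so a hexamer can appear as four subunits.

The structure cannot settle n either, because one strain-specific cysteine can alter assembly. Compare the sequences and run SDS-PAGE with and without reductant. If linked dimers appear, measure masses with and without DTT.

Use mass photometry, which misses these free monomers, alongside native mass spectrometry, overlapping their concentrations where possible. Vary concentration and time after dilution. For each species, n = measured mass/25 kDa. The dark fraction is then Σxₙ0.7ⁿ, where xₙ is each species' share of particles at the imaging concentration.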